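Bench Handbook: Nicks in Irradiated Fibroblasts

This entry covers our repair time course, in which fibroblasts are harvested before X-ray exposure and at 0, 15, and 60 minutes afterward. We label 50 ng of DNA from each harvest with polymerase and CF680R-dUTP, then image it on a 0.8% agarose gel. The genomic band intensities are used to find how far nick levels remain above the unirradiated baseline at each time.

Each band's brightness arises from incorporated dye plus any stock impurities that comigrate with DNA. Direct loading therefore exaggerates labeling, even with free nucleotide far ahead.

1. Include full-dye tubes without polymerase and without DNA, to reveal unincorporated fluorescence.
2. Before loading, run every stopped reaction through a P30 gel-filtration spin column. This essential step traps the impurities that would compress ratios to baseline.
3. Repurify if either control still shows an appreciable band, because background remains.
4. Normalize to DNA measured after purification, because recovery differs among tubes.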